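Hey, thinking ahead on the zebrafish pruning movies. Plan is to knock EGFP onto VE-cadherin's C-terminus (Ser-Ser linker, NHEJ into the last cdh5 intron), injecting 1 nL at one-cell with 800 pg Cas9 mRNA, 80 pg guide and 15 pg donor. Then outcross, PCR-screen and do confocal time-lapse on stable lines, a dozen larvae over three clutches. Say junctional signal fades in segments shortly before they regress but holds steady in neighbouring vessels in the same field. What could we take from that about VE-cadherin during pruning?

Your knock-in keeps cdh5 under its own promoter, and small NHEJ indels should be spliced out with the intron. The tag or insert could still alter abundance or stability, but even a twofold change would apply to both regressing and neighbouring vessels. To create your pattern, it would have to act selectively in segments about to regress, which is unlikely in a correctly integrated line with normal vessels. Outcrossing also removes injection toxicity and mosaicism from the comparison.

EGFP takes roughly tens of minutes to an hour to mature, against a cadherin lifetime probably of several hours. Most of the pool should therefore be fluorescent, and replacement would have to accelerate severalfold for immature protein to explain substantial fading. Bleaching is also a poor explanation, since neighbours receiving similar illumination hold steady.

Narrowing or movement could change the signal locally, but these vessels are roughly 5–10 µm across, against optical sections of 1–2 µm. Stacks spanning the whole vessel, with intensity measured per junction length, should distinguish dimming from shortening or loss of focus.

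You could reasonably conclude that junctional VE-cadherin falls locally before a segment regresses, consistent with junctions being dismantled or remodelled early in pruning. I would report the lead time and the decline relative to neighbouring vessels. Whether that loss drives regression, and whether the protein is degraded or redistributed, would be the next experiments.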